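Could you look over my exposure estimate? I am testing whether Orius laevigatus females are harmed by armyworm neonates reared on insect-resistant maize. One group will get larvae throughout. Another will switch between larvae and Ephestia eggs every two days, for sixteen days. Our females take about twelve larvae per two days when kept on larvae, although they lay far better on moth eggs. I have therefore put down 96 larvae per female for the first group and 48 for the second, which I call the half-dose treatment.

Your half-dose label would probably overstate exposure about threefold, and healthy females could then be mistaken for tolerant ones. The figure of twelve comes from chronically underfed bugs. After two days on eggs, a female can largely wait out the gap, apparently on reserves, even with only larvae in her dish.

Estimate intake per larval period as r × B, where B is your twelve and r, the fraction of that intake retained, starts near 0.3. Four larval periods then give about 14 larvae. Relative intake is r times the fraction of time on larvae, so 0.3 × 0.5 gives 15%. This approximates relative dose if larvae are sucked out equally completely.

That starting value rests on thin evidence, so run a pilot over several cycles. Offer both groups the same surplus, start half the alternating females on each food, and count surviving larvae and dead bugs at every change. Correct for losses in predator-free dishes. Report toxicity against measured consumption, and keep continuous larval feeding as your worst case.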